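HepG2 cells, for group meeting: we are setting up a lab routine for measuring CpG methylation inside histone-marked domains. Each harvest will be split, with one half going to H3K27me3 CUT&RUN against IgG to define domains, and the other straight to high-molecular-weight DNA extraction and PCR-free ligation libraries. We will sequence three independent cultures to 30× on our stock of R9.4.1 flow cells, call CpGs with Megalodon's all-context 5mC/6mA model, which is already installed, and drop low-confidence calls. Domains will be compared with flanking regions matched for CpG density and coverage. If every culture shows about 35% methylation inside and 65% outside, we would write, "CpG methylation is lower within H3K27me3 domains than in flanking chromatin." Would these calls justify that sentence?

Your sentence depends on the caller behaving similarly inside and outside the domains, so I would start with what could make it differ. An all-context model can confuse neighbouring modifications, which would matter if the domains had been marked with an adenine methyltransferase. Yours are defined by CUT&RUN on a separate half of the harvest, so the sequenced DNA receives no such label, and endogenous 6mA in human DNA is negligible. Extraction also removes the histones, so the pore never encounters the chromatin difference.

The model is still likely to be less accurate than a CpG-specific one, and its errors depend on sequence. However, errors shared by both sets of regions would generally shrink the difference. To turn a true 65% into 35% through missed calls, sensitivity would have to almost halve inside domains alone. That is not credible when averaging over many sequence contexts in neighbouring regions matched for CpG density.

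Dropping low-confidence calls could shift the percentages if methylated and unmethylated sites survive at different rates. To create your gap, though, that preference would have to differ about 3.5-fold between domains and flanks, and the same matching leaves no plausible source for such a difference. HepG2's uneven copy number is addressed by the IgG control, local flanks and coverage matching. Sampling noise will be small at 30× across whole domains, and three independent cultures test reproducibility.

Finally, the wording claims only a regional difference. It does not require exact percentages, or that H3K27me3 causes the lower methylation or occupies the same molecules.

So yes, about 35% against 65% in every culture would justify that sentence for your HepG2 cells. Go ahead with the flow cells and model you have.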